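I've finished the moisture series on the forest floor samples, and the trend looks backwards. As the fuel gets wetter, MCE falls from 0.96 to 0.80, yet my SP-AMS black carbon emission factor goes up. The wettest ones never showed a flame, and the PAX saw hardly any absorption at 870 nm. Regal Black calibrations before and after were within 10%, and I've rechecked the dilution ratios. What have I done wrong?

Probably nothing in the experiment itself. With no flame and almost no 870 nm absorption, the wet samples made very little soot, so the SP-AMS is most likely counting organic material as black carbon. Regal Black calibrations wouldn't reveal that. There are two likely routes, and both may contribute.

1. The 1064 nm laser is probably charring tarry organics. In smoldering smoke, the excess appears mainly as C5+ and larger clusters, which can dominate the apparent BC and survive laser-off subtraction. Recalculate every burn, and your calibration, from C1+ to C4+ only. Even the familiar C1+ to C5+ sum is unsafe, because C5+ tends to lead the excess.

2. Organic fragments are landing in your carbon ion signal. Organic emissions soar as MCE falls, so even a small interference can reverse the trend. Check the high-resolution fits, especially C5+ against C2H4O2+ at m/z 60. Measure the ratios of C1+ and C3+ to organics with the laser off, and subtract that contribution.

To separate them, compare laser-on and laser-off spectra from one wet burn, with the tungsten vaporizer fitted. Similar cluster to organic ratios indicate fragmentation, while a large laser-on excess at C5+ to C25+ suggests charring. Use a dry, flaming burn as your soot reference.

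The cutoff may not hold on every instrument, so check it against the PAX using about 4.7 m²/g. If they still disagree, use the PAX and report the wettest samples as upper limits, since brown carbon can absorb slightly even at 870 nm. Thermal-optical EC with its charring correction is also a useful check, but an SP2 is less independent because its laser can also char this smoke.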